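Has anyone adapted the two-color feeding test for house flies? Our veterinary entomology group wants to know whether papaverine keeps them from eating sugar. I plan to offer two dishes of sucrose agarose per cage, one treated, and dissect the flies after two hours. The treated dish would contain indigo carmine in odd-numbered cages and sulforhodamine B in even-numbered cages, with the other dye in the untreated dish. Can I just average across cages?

Set up all your cages like the even-numbered ones. Papaverine food can make indigo carmine lose visibility as time passes. In the odd cages, a fly full of treated sugar could be recorded as empty, while one that visited both dishes could be recorded as eating only untreated sugar. Papaverine would seem a better deterrent than it is, and fewer flies would seem to have fed. Your average would retain half of that bias.

Start with sulforhodamine B at 0.5 mg/mL in the treated dish and indigo carmine at 0.25 mg/mL in the untreated dish, and vary which side each occupies. Add cages offering both colors without papaverine to measure dye preference. Score (red − blue)/(red + blue + purple), where a value below zero indicates deterrence. Report the colored fraction too, and accept cages where it reaches 50%.

The warning comes from a qualitative observation, so check your own conditions. Compare each dye with and without papaverine, both fresh and after the full holding and feeding period. Also give house flies each food alone to confirm that it shows on dissection.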